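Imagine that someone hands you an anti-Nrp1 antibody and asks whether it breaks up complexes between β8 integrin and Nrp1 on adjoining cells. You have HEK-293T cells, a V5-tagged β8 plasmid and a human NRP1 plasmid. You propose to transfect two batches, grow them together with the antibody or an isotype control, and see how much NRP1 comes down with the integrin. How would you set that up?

You can only watch a band disappear if you have one to begin with, and this mix is likely to give you none. You might even decide that there is no intercellular complex to block. Yet neighbouring NRP1 does come down with overexpressed β8 in these cells, provided the integrin cells express Nrp1 as well. We have only unquantified blots of this particular pair to go on, so confirm your baseline first.

Run your original mix beside one with rat Nrp1 added to the integrin cells. Combine the populations after 24 hours, wait another 48, and blot with an antibody that recognizes human NRP1 but not rat. Swap in empty-vector neighbours to check what you are detecting. Then pool separately made lysates to check whether the proteins simply meet in the tube.

Now treat, using directly coupled anti-V5 beads so that protein A or G cannot capture your test antibody. Divide NRP1 by recovered integrin. Call the antibody disruptive only if that ratio falls against the isotype control, in a mix whose baseline band is absent from both controls.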